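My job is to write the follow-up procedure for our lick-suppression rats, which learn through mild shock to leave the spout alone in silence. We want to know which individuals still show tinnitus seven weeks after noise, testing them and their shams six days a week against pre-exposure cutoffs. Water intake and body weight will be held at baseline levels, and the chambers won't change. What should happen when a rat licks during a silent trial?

Changing thirst is the obvious threat to a licking measure, but intake and weight are controlled. What I have to decide is whether a rule stays enforced during a long period of measurement. Avoidance depends on experience continuing to confirm it, so when nothing follows a mistake, mistakes multiply.

If I answer "nothing happens," silent licking will climb in healthy rats as well as affected ones. Their cutoffs, earned under shock, will be too low, and my list of chronic cases will include rats that have merely stopped being careful.

The answer should therefore be whatever happened in final training. It is known for this task that tinnitus-like licking can outlast sparse punishment, while shams stay around or below one lick per trial. I'll specify a one-second shock at the rat's established minimum current, for no more than half of silent licks, after a two-second grace period. The limits will be two per preceding band and ten per session. Exposed rats and shams will keep those settings to the end, with no increase for a rat that starts licking more.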